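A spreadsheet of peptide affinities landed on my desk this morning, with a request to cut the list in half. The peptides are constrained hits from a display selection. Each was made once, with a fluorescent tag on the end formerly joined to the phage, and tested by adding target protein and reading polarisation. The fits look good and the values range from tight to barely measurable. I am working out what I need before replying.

Sorting the column would be easy, but what would I be sorting? Every number belongs to a peptide plus a tag. I cannot treat the tag as harmless just because phage once occupied that end. A dye could make its own bad contacts or change the peptide's conformation, so a micromolar entry might conceal a nanomolar binder. I know of too little evidence to guess how many entries are affected, or to trust the other end instead.

For now, I will relabel the weak rows as unresolved, starting with those that have no sequence relatives.

Next I will request untagged peptides and measure them by surface plasmon resonance. If I can do that for the whole list, I need no further conjugates to make the cut. If instrument time is scarce, I can use competition, with 50–80% of a tracer bound and a full equilibrium fit using its own Kd. Tagging the opposite ends would also help expose interference and find a faithful tracer.

My reply will say that the cut must wait for untagged affinities.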